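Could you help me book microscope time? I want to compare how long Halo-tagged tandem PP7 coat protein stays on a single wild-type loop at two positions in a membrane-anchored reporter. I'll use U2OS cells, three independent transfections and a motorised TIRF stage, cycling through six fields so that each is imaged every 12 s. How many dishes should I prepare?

Before counting dishes, consider how long each field goes unwatched. Anything that ends and restarts within that gap leaves a misleading record. Microbiologists meet this when counting Anaplasma by the compartments it forms in cells: by the next day, some have emptied and seeded others, so the count misses originals and includes successors.

Your originals and successors are coat proteins on one loop. You would miss most and splice others together, inflating dwell at both positions and possibly hiding a difference. Extra dishes would repeat that error.

Despite its nanomolar affinity, PP7 stays only about 3.6 s, and the loop is repeatedly reoccupied. Record one field at a time, with 100 ms exposures every 0.3 s and about 1 nM ligand. Bridge as few gaps as possible, and vary laser power to check that departures aren't bleaching. Pilot one dish per construct, then base your booking on the usable visits per cell and the variation between cells.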